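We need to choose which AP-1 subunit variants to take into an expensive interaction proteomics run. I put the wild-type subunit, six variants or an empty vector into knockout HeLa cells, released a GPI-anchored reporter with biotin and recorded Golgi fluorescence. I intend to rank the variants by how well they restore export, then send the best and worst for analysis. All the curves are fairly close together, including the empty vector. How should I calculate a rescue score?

Each of your curves arises from cargo leaving by every available route at once. Cells lacking AP-1 can still empty the Golgi through microtubule-dependent tubules that appear to carry unsorted cargo. A dead variant can therefore look as good as wild type, and ranking these curves could mean choosing your proteomics samples on noise.

First establish a difference that can be rescued.

1. Run wild-type rescue and empty vector with and without 10 µM nocodazole, starting four hours before biotin and continuing throughout. Verify that stacks scatter and wild-type cells still export.
2. Film for two hours, using a Golgi marker to include every stack. Check arrival separately so that delayed delivery is not scored as poor export.
3. Fit the fall from the peak to F(t) = A·exp(−t/τ) + C, where τ is the exit time constant. Use the fraction retained for curves that never fall.
4. Compare τ(empty)/τ(wild type) between treatments. A larger ratio in nocodazole suggests the bypass was hiding the defect. Expect a gap of up to about twofold, so independent repeats matter. If no gap opens, do not rank on kinetics.
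5. Test all six variants in both treatments at matched expression. From the nocodazole data, take k = 1/τ and calculate rescue = (k(variant) − k(empty))/(k(wild type) − k(empty)). Zero means no rescue and one means full rescue. Treat variants that you cannot distinguish as tied.
6. Examine your candidates with microtubules intact. Count tubules and release a normally separate cargo, such as the cation-dependent mannose 6-phosphate receptor, alongside the reporter. Good rescue should reduce shared tubules. Evidence for this mixing rests on few cells, so validate it with your two controls.
7. Use Rab11 and high-resolution imaging to see whether poor rescuers hold cargo in attached recycling endosomes.

Send variants whose scores and carriers agree. Label the score as rescue of microtubule-independent export, since it does not give a share of normal traffic.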